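Four plasmids go into one tube, yet many of the cultured cells receiving that mixture detectably express only some. The reason is unknown, and extra DNA doesn't help lipid delivery. Treating every cell with one marker as fully equipped makes the output per cell look too low.

In developing mouse cortex, small tracer injections aimed at descending axons pass over the earliest-born neurons. These then get assigned to the wrong class by default, distorting the order of birth. Although the mechanisms need not be related, both errors come from assuming that everyone was reached.

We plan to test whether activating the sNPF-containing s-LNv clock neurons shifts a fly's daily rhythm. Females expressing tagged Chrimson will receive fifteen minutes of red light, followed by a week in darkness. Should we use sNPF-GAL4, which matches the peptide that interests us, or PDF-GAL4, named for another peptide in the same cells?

Choosing a tool by its name leaves its coverage unmeasured. Targets that it misses carry on as before, and so seem unimportant.

| Role | Plasmids | Cortex | Fly |
|---|---|---|---|
| Basis for trust | One marker | Tracer works nearby | Peptide map |
| Left out | Partial expressers | Earliest neurons | Clock cells |
| Error | Output understated | Cohort misassigned | Role dismissed |

An unshifted rhythm could therefore mean only that the s-LNvs were never stimulated.

Take PDF-GAL4. On limited counts from one line, sNPF-GAL4 labels about zero s-LNvs or dorsolateral clock neurons per hemisphere in females, and under 0.5 each in males, instead of four and two. It probably reflects only part of the gene's regulation. Even antibody-stained 40xUAS-mCD8::GFP rarely shows them, and while invisible Chrimson might still act, you cannot rely on it. Confirm the tag within PDF-stained s-LNvs, and attribute any shift to PDF neurons collectively, since this driver includes the large ones too.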